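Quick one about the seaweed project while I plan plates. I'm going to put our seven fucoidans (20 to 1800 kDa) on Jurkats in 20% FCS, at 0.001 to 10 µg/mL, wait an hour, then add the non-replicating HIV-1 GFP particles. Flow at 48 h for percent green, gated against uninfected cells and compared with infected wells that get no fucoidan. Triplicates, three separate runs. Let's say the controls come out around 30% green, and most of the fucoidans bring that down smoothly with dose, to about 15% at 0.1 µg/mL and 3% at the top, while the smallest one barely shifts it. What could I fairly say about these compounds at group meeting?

Let's start with what makes a cell green: a particle has to enter, reverse transcribe, integrate and express GFP. If the fucoidans did nothing, we'd see about 30% at every dose.

Could damaged cells mimic inhibition? We're measuring a fraction, so simply losing cells wouldn't lower it. We'd need selective loss of infected cells, or enough damage to suppress GFP in half of them at just 0.1 µg/mL. Fucoidans are generally well tolerated at these doses, and 20% serum makes such toxicity less likely still. A viability dye would confirm that cheaply. These large polyanions are also poorly placed to quench cytoplasmic GFP, whereas interfering with particle attachment is familiar behaviour for them.

So we can fairly say that most of these fucoidans inhibit single-round infection of Jurkats dose-dependently, with an IC50 around 0.1 µg/mL and about 90% inhibition at 10 µg/mL. The smallest is largely inactive over this range, which suggests size matters, although sulfation may differ too. Blocked attachment or entry is the likely mechanism, but we haven't located the step. We should also name the particles' envelope, since any entry claim applies to that envelope.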